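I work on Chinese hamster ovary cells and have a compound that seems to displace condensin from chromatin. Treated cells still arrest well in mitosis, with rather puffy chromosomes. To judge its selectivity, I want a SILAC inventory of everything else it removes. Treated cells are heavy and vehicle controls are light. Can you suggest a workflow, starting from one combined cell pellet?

Purify treated and vehicle chromosomes separately, then mix equal masses of DNA, measured by PicoGreen before any SDS goes in. Once the core histones read near one to one, divide every heavy/light ratio by that of H4.

Displacing condensin may make chromosomes breakable. Starting from a combined pellet could cost you roughly half the treated chromosomes, making a selective compound look indiscriminate, and H4 correction alone might not undo that. This expectation comes from limited evidence on genetic depletion, so compare DNA recovered per mitotic cell with and without your compound.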